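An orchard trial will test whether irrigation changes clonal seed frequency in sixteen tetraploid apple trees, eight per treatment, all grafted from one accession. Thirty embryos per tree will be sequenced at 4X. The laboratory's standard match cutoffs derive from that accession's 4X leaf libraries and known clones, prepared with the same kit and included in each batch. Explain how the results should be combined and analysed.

**Model answer.** Fixed cutoffs are being applied across many mothers, which can selectively reject true cases unlike those used for calibration. In apple, some genotypes match their own DNA unusually poorly, so a relative's cutoff makes their clones appear outcrossed. This requires a genotype different from the calibrating one. Here every fruiting scion is the calibration accession itself, measured at the same depth.

Apply the standard cutoffs to all sixteen families. Count embryos passing at both homozygous and heterozygous sites as probable clones, calculate each tree's proportion, and compare treatments with the tree as the experimental unit, giving eight replicates per treatment.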